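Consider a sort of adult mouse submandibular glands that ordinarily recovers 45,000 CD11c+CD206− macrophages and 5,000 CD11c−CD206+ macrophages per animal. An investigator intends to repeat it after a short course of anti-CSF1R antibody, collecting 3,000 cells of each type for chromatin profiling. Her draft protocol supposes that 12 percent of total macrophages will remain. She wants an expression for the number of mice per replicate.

The usual calculation applies one overall retention to both subsets, but that figure mostly describes the abundant one. Sharing a developmental need for CSF1R does not make their acute responses equal.

Each subset's treated yield is its baseline B times its own retention r. Summing and dividing by the total baseline gives:

Overall retention = 0.9 × r(CD11c+) + 0.1 × r(CD206+).

Her 0.12 therefore fits retentions of 0.12 and 0.12, or equally 0.05 and 0.75.

Pooling n mice supplies nBr cells, which must cover the requirement C times a safety factor S. Hence:

n = the largest CS ÷ (Br) across subsets, rounded up.

With S = 2, the first possibility requires ten mice, limited by CD206+ cells. The second requires three, limited by CD11c+ cells.

She cannot borrow r, because CD206+ outcomes vary between laboratories from relative sparing to heavy loss, without a tested explanation. She should provisionally assume 0.05–0.2 for both, then pilot her regimen and calculate each r as treated divided by isotype cells per gland. Sections stained for F4/80 and CD206 check that missing cells are really gone.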